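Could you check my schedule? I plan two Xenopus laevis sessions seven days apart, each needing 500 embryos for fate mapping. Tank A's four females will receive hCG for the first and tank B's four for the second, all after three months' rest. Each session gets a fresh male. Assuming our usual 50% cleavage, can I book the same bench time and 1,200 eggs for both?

Ageing sperm would be most people's concern, but you have a fresh male each time.

Sessions a week apart also bring to mind repeat harvesting, where output can hold up while its usable share falls. Rested laevis females re-induced after seven days lay about as many eggs, but may manage only two-thirds of their earlier cleavage proportion, an unexplained and less certain effect.

That requires the same female to ovulate twice. Your second session uses tank B, so every clutch is a first clutch after a full rest, and no correction applies. Book equal bench time and inseminate 1,200 eggs on each day, which should give about 600 embryos.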